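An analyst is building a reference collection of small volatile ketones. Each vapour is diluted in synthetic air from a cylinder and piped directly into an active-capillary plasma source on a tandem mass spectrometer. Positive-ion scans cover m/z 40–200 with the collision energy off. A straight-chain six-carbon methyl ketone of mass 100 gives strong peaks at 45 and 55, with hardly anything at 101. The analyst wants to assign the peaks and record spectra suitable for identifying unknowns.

**Question 1. Why is m/z 101 missing when no collision energy was applied?**

The ionisation itself can supply the energy. With only a few ppm of water, the main reagent ion can be m/z 29, probably N₂H⁺. NO⁺ and O₂⁺• are present, but expecting mostly adducts or electron-ionisation fragments would mislead. Proton transfer from BH⁺ to M releases PA(M) − PA(B), where PA is proton affinity. For a ketone at 830 kJ/mol, N₂H⁺ releases 830 − 494 = 336 kJ/mol, whereas H₃O⁺ releases only 830 − 691 = 139. The larger amount breaks MH⁺ into ions such as C₂H₅O⁺ at 45 and C₄H₇⁺ at 55.

**Question 2. How should the reference spectra be recorded?**

First scan a blank from m/z 10, because the present range hides the key ions. Peaks at 29, 30 and 32 indicate dry chemistry, while 37 and 55 together indicate water clusters. A peak at 55 alone is ambiguous.

For molecular masses and quantitation, bubble about three quarters of the inlet flow through pure water, wait at least eight minutes, and hold humidity constant. Expect mainly 101 and its hydrate at 119. Then return to dry gas at unchanged settings and let the reagent ions stabilise. Dry fragments can distinguish isomers, although total signal may fall more than tenfold. Store the two sets separately.

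**Question 3. How can the explanation be tested?**

Select 101 in humid gas and fragment it in argon, starting near 20 V. Major fragments shared with the dry scan, together with a weak McLafferty ion at 58, support dissociative protonation. Next, react 29 with CO₂ at zero collision energy. CO₂ (PA 541) takes a proton from N₂H⁺ but not from HCO⁺ (PA of CO, 594), so a product at 45 supports N₂H⁺ without excluding some HCO⁺. The evidence is narrow and the mechanism inferred, so repeat these checks for other compound classes or interface voltages.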